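To learn how much each of two enzymes helps a drug destroy a protein, pharmacologists test a variant that recruits only one. The variant can match the original, probably because more gets inside cells and drives the remaining enzyme harder. A real loss thus disappears from the total whenever another route makes up the difference.

Now take a fly experiment.

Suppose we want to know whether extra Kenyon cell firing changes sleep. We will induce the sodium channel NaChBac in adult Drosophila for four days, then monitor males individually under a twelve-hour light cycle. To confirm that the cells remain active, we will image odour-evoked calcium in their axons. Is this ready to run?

Axonal calcium is our total, like the amount of protein destroyed. Spiking corresponds to the disabled enzyme, and the substitute is probably calcium entry during slow depolarisations, boosted locally. We could therefore blame a sleep change on extra firing in cells that barely fire.

The analogy only raises the suspicion, but for Kenyon cells the outcome is known: at four days, axonal and dendritic calcium look normal although spikes are almost gone. The plan needs a different validation. Patch about ten somata per group in vivo, at the time sleep would be measured, using identically induced flies without the channel as controls. Inject one-second steps from −40 to +100 pA and plot spike rate against current, scoring plateaus longer than 100 ms separately. Without a patch rig, fall back on imaging cell bodies.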